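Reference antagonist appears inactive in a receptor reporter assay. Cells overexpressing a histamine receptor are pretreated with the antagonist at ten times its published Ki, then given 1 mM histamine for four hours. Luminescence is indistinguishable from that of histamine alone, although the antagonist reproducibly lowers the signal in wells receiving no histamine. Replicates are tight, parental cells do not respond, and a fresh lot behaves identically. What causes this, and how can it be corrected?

The likeliest cause is that 1 mM histamine outcompetes the antagonist. At ten times its Ki, a competitive antagonist shifts the agonist EC50 only elevenfold. If the EC50 is 100 nM, for example, it becomes 1.1 µM, and 1 mM still gives a maximal response. Overexpression compounds this through receptor reserve. The lower basal signal suggests that the compound is active, behaving as an inverse agonist.

To correct it:

- Run a histamine curve from about 0.1 nM to 100 µM and choose the EC80.
- Preincubate with antagonist for 30 minutes, titrating from 0.1 to 1,000 times its Ki, and keep it present during stimulation.
- Include antagonist-only and matched vehicle wells, since the baseline also moves.

The quickest check is a histamine curve with and without your present antagonist concentration. A roughly tenfold rightward shift confirms the explanation.

If the shift is much smaller, consider these:

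- Serum binding may be lowering the free antagonist concentration, so use low-serum or serum-free medium.
- The basal decrease may reflect toxicity or luciferase inhibition. Test against a constitutive luciferase control, and switch to a structurally unrelated antagonist if that signal also falls.

To compare potency with the published Ki, use Schild analysis with three to five antagonist concentrations, because an IC50 depends on the histamine dose.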